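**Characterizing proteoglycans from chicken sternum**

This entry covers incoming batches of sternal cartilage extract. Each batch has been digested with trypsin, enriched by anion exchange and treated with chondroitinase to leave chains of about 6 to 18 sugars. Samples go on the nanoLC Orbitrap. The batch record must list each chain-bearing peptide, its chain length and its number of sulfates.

1. **Book one positive-only run.** Sulfate's fragility suggests negative mode, but loss appears limited in gentle nanospray, and negative ions sequence poorly.
2. **Spray near 1.8 kV in 0.2% formic acid.** Record MS1 at 120,000 resolution, because the precursor supplies the count.
3. **Identify peptides by HCD at 30% and 40%.** Search with the whole glycan as a neutral loss. Fragments can lose every sulfate, so never count from them.
4. **Calculate sulfates as (M − peptide − 993.2809 − 379.1115k)/79.9568.** M is the neutral monoisotopic precursor mass without adducts or other modifications, and k counts disaccharides beyond the unsaturated hexasaccharide. Accept integer compositions within 10 ppm.
5. **Inspect the xylose fragment.** A gain of 212.0086 Da over bare peptide indicates phosphate, which would inflate the count. Sulfated xylose adds 211.9991 Da.
6. **Overlay traces 79.9568 Da apart.** This practice rests on one instrument setup, so each run needs checking. Separate peaks support genuine glycoforms. If lighter forms largely shadow heavier ones, soften the source and record minimum counts.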